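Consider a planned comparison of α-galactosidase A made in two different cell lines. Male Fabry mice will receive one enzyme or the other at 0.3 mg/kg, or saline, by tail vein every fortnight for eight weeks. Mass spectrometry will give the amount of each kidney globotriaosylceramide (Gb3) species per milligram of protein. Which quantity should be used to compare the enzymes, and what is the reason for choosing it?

Report Gb3 with zero, one and two extra hydroxyls separately, each against saline controls, and try the non-hydroxylated sum first for the comparison.

The reason follows from what a total contains. Let N be non-hydroxylated Gb3 in control kidney, and H the two hydroxylated classes together. Treatment leaves a fraction f of N but essentially all of H. The fraction of the total remaining is therefore:

T = (H + fN) ÷ (H + N).

Two enzymes then differ in T by (f₁ − f₂) × N ÷ (H + N). If H equals N, fractions of 0.1 and 0.2 become totals of 0.55 and 0.60. Similar totals thus cannot establish equivalence. Dividing treated non-hydroxylated Gb3 by N recovers f directly.

The algebra is certain, although its benefit in separating real preparations is not established. The persistence of H is an observation, based on limited evidence, and its cause is unknown. These species might be poor substrates, or might lie beyond the enzyme's reach. Confirm that H is substantial and unchanged, and if so, compare f with T beside it.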